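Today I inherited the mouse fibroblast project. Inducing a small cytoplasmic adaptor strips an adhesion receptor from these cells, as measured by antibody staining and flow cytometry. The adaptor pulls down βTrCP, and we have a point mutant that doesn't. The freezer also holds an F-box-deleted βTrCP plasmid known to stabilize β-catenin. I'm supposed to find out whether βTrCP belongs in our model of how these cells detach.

Transfecting that plasmid is tempting, but what would I conclude if the receptor stayed down? Very little. A dependent target can resist every dose while a control substrate responds, so β-catenin would vouch only for itself. The evidence for this is narrow and comes from human cells, which means I need to check genetically in mine.

I'll disrupt both Btrc and Fbxw11, since either might cover for the other, and sequence all alleles. Then I'll make two stable lines, each with one paralog restored. I can't assume equivalence when HIV-1 Vpu, for instance, leans mainly on βTrCP2.

My measure will be uninduced staining divided by induced staining within each line. If the ligase is needed, that number should approach one in the knockout and climb again with the right paralog.

The point mutant goes into every line beside the wild type. They should converge in the knockout and separate after add-back. If they never converge, I must ask what else the mutant fails to bind before blaming another ligase.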